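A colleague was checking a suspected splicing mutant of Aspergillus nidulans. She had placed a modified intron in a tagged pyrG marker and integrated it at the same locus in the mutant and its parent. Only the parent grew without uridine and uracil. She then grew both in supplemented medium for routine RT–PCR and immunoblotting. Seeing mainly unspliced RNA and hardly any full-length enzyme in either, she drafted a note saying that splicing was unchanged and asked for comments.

The conclusion is premature, and the parental lane shows why. The parent grows without supplements, so it evidently makes enzyme, yet the blot barely registers it. A fungus can live on less product than these assays display. Any further loss in the mutant would be hidden, and choosing the reporter for its sharp plate phenotype made this outcome more likely.

I recommend the following work.

First, make a ladder of reporter strengths by varying the gap between branchpoint and acceptor. Gaps of 12, 16, 21 and 30 nucleotides are reasonable opening guesses, but they come from fission yeast and need testing in this mould. Do not introduce a closer acceptor or shrink the gap to around 6 nucleotides.

Second, examine every version in both backgrounds on plates, gels and blots. Add supplemented 5-fluoroorotic acid plates, which may distinguish strains that both grow under ordinary selection.

Third, and most important, choose twice. Retain a weak version for the growth figure. For RNA and protein, take a middle version that gives an unmistakable parental band and a clearly weaker mutant band. The mutant may grow perfectly well with that version, which is no reason to reject it.

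Fourth, run the most efficient version beside the samples to prove that detection works. With the tag at the N terminus, a truncated product can also show that the reporter is expressed. If those controls succeed and both test lanes remain empty, step up in strength.

Finally, measure spliced message by quantitative RT–PCR across the exon junction, checking the primer against intron-containing and intronless plasmids. Normalize to another transcript from the integrated construct. When amplification is close to doubling each cycle, use 2^(reference Ct − spliced Ct).

The revised note should display the entire ladder. Until then, it should say that the comparison was below the detection limit.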